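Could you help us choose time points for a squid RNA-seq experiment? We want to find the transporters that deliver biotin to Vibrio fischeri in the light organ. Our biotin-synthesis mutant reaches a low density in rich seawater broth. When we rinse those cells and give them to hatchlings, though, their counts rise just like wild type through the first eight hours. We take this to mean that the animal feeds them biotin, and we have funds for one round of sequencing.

Early counts can reflect cofactor that bacteria brought with them, since biotin survives rinsing and is reused. Even cells that struggle in broth may hold enough for several divisions in squid.

Before sequencing, grow both strains in defined medium with ample biotin and with a dose that limits mutant yield but preserves viability. Colonize hatchlings with and without added biotin, count doublings from establishment, and sample beyond eight hours. A defect confined to the depleted mutant and reversed by biotin would undermine your premise. If that mutant keeps up over many generations, pursue host supply.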